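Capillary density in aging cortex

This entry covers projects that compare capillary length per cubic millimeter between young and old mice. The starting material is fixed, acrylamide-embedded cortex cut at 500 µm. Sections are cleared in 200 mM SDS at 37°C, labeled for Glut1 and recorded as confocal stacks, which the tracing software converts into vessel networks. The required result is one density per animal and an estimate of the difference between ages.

1. Settle the SDS time before processing the cohort, because unlabeled vessels are counted as absent. Expect one to two days to work best. By three, labeling becomes shallower, probably through epitope damage, so waiting for transparency can lower apparent density.
2. Clear spare sections from three mice per age for one, two or three days. Findings vary among laboratories, so the window needs checking here.
3. Stain for 18–24 hours and acquire complete stacks at fixed settings. A short incubation reveals penetration differences, which normal DAPI and bright surface vessels cannot rule out.
4. In every plane, calculate mean intensity within the vessel mask minus mean intensity outside it. Record the depth at which this drops to half its peak, since that measures the reach of labeling.
5. Select a time that gives deep, bright labeling at both ages. A flat but dim profile may reflect lost epitopes.
6. Verify central labeling after the full stain, then process all animals identically. Only then divide traced length by tissue volume, since a dark core would bias the age comparison.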